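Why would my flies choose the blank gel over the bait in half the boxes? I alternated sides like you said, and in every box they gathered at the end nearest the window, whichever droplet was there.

They're almost certainly heading for the light. Flies move towards a window, especially after handling, and that can swamp their response to a bait. Alternating sides put the blank at the bright end in half the boxes, which exposed the bias. These runs therefore can't tell you whether the bait works.

Move the boxes into a windowless room or under a large cardboard cover, with one diffuse LED light centred overhead. Wrap the sides in white paper and check that both ends are equally bright, for which a phone lux app is good enough. Keep alternating the bait, and let the flies settle for 10 to 15 minutes before presenting it, if you can do so without disturbing them.

Before using more bait, run four to six boxes with blank gel at both ends and count positions every five minutes for half an hour. You want a roughly even split across boxes. If they still favour one end, turn the boxes through 180 degrees. Flies that return to the same side of the room are following stray light, a temperature gradient or a draught, so move away from the glass, radiators and vents. If they follow the same end of the box, wash it and check that the ventilation holes match.

Once the blanks are even, try something reliably attractive, such as yeasted banana, against the blank gel. If that works, you're ready to retest your bait. If it doesn't, starve the flies for longer, up to overnight, with water available.

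If you can't get the lighting even, turn the boxes so that both droplets are the same distance from the window, or run in darkness with two small funnel traps and count the catch.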